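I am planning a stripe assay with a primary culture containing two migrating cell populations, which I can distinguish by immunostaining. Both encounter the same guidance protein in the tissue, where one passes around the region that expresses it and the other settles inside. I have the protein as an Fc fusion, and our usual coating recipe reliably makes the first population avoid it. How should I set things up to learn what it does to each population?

Run at least five times your usual coating concentration alongside the usual one. Holding cells on a stripe can take more protein than turning them away. If you rely on avoidance by the first population as proof of an adequate dose, you may wrongly call the second unresponsive.

1. Precluster both doses with fluorescent antibody against the Fc tag. For EphB1-Fc, use 10 µg/mL with 30 µg/mL anti-human IgG and 50 µg/mL with 80 µg/mL. The antibody need not rise in proportion. Other cues need their own titration.
2. Prepare Fc-only controls that match each dose in molarity and antibody concentration.
3. Coat the stripes for 30 minutes at 37°C and overlay laminin and poly-L-lysine. Plate about 750 cells/mm², fix after two days, and stain.
4. Count each population separately, since opposite responses can cancel. Divide soma counts by the areas on and off the stripes, then use those densities to calculate D_on/(D_on + D_off). Values above 0.5 indicate accumulation, and values below it indicate avoidance.
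5. Adopt a dose that resolves both responses while its control remains near 0.5.
6. If a population stays uniform, compare a downstream signal in cells on and off the stripes. For EphB1, use Src phosphorylated at tyrosine 418. A difference suggests detection and justifies trying more protein.
7. If cells accumulate, examine their motility by time-lapse imaging or explant outgrowth scored by cell type. Attraction and adhesion can produce the same fixed image as arrest. Manipulating the pathway provides a further check.

The fivefold figure rests on limited evidence with EphB1, and some stop responses will need no increase. Protein lot and surface may also shift the useful range, so let the comparison on your own coverslips decide the working dose.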